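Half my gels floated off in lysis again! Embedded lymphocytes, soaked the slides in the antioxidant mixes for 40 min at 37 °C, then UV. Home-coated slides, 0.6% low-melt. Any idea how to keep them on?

The warm soak is the likeliest culprit. Forty minutes submerged at 37 °C softens 0.6% low-melt agarose and loosens its grip, and lysis finishes the job. I'd treat the lymphocytes with the antioxidants in suspension, spin them down, then embed and irradiate on a cold surface. Washing also stops leftover compounds acting as a UV filter. If you must treat after embedding, put about 100 µL on each gel under a coverslip in a humid box. If any mixes contain DMSO, keep it below about 1%, since concentrated DMSO harms cells and can dissolve agarose.

Next, check the coating. Dip clean, grease-free slides in 1% normal-melting agarose in water, wipe the backs and dry completely, overnight or at about 50 °C. Store them dry. Raise the low-melt to 0.8% final too, remembering that the cell suspension dilutes it, and rerun your controls because tails will shorten slightly. Include each mix without UV, as some antioxidants may damage lymphocyte DNA themselves, though this varies with conditions. Set the gels for ten minutes at 4 °C, slide the coverslips off sideways and lower the slides flat into cold lysis solution.

Before using more cells, put blank gels through lysis on old and fresh coatings, with and without the soak. Losses only after soaking implicate the incubation or solvent, while losses only on old slides implicate the coating. If they still lift, cast on the hydrophilic side of GelBond film or use commercial comet slides.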